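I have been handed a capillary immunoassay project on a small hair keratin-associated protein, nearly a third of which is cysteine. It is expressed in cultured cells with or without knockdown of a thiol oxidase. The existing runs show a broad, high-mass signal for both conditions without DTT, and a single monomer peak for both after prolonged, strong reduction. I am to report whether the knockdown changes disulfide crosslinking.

These traces arise because one disulfide holds a subunit in an oligomer as surely as several, while complete reduction frees everything. Either extreme could hide a difference. Partial reduction should release lightly linked subunits first, so I will split thiol-blocked lysates across a DTT series, matching protein, time and heat. I will go beyond the standard dose, which may be only partial here, within the instrument's tolerance. Where the control shows both forms, I will compare oligomer area over total area in independent preparations. That measures resistance to reductant, which indicates crosslinking indirectly.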